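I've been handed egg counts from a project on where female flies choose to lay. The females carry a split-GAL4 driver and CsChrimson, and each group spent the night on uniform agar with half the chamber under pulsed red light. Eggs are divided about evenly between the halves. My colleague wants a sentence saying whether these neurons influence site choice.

I can't interpret an even split until I know where comparable females lay. Walking empty split-GAL4 controls can prefer red light even when empty conventional GAL4 controls don't. That evidence is slim and may not extend to eggs, but such a pull could conceal avoidance here.

I'll request interleaved runs with empty split-GAL4 crossed to the same effector, matching retinal, rearing and light. Per chamber, I'll compute (lit eggs − dark eggs) / total, then subtract the control mean from the experimental mean. A reliably negative difference means relative avoidance. Until then, my sentence only describes where the eggs landed.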